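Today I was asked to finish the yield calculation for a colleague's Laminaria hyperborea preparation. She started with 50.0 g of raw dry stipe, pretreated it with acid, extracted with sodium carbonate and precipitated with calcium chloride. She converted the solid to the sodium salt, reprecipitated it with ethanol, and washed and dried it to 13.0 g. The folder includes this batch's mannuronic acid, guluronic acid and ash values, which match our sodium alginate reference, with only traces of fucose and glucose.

I can use the weight if I know that the solid is alginate. That would be doubtful for a calcium pellet taken straight from a very dilute acid or alkali extract. Those conditions release fucoidan and little alginate, so the pellet can be mostly other material and its weight can exaggerate the yield several times.

This preparation went through acid pretreatment, carbonate extraction and reprecipitation, and its composition has been verified on the very batch she weighed. Low fucose would not have settled the matter by itself, but both uronic acids and the ash agree with the reference too. Ordinary weighing is appropriate, and I have no further assay to request.

The yield is 100 × dry product mass ÷ dry seaweed mass, or 100 × 13.0 ÷ 50.0 = 26.0%. The starting weight was taken before the acid pretreatment, so I should state that basis. I'll enter "26.0% purified sodium alginate, relative to raw dry stipe", attach her composition sheet and send it back.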